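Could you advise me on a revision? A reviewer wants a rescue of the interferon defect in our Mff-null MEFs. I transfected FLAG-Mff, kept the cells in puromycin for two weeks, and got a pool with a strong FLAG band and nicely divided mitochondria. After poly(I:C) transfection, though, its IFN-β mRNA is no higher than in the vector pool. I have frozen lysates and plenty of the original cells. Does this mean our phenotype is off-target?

You cannot conclude that yet. Wild-type Mff in a selected pool can carry too much phosphate on serine 146, its AMPK site. In that state it still divides mitochondria but gives little support to MAVS clustering, which would account for everything you describe. Here is what I would do.

First, blot the pool and parental MEFs for phosphorylated and total Mff. Make fresh lysates if yours lack phosphatase inhibitors, and check the site's numbering in your isoform. Include cells treated for two hours with 2 mM AICAR as a high reference and 20 µM compound C as a low one. A raised phospho-to-total ratio would support my explanation. Slower migration is another clue, although your tag also shifts the band.

Second, redo the rescue transiently. Lipofect the original knockout with about 1.25 µg of your plasmid per well in six-well plates, leaving out puromycin. Match that dose with empty vector in knockout and parental controls. Reserve unstimulated wells to reveal any response to the DNA itself.

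Third, once a pilot blot shows expression without excess phosphorylation, usually worth trying at 24 hours, transfect low-molecular-weight poly(I:C) at 1 µg/mL. Keep the medium fresh, because hungry cells activate AMPK. Harvest about eight hours later, as late samples can conceal the defect.

Fourth, show the reviewer IFN-β relative to the vector knockout, MAVS staining to test for a return of puncta, and the phosphorylation ratio from parallel wells.

Should the reviewer insist on stable cells, make an S146A line, with wild-type, S146D and vector lines for comparison. Expect S146A to restore cytokines without obvious fission and S146D to do the reverse. S146A will not restore normal regulation by AMPK.

This advice rests on limited work in fibroblasts, so let your blot decide. I would revisit off-target effects if well-expressed Mff with low phosphorylation also failed.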